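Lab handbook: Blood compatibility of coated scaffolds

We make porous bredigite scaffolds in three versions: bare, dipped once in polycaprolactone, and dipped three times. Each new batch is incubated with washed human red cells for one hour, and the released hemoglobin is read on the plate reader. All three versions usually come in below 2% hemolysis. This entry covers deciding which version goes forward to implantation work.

1. Set up separate triplicates for 1 and 24 hours. Bredigite keeps reacting with the medium, so versions that tie early can cause large, very different amounts of lysis overnight.
2. Give each time its own saline negative, water-lysed positive and cell-free scaffold blanks, because cells age and scaffolds shed particles.
3. Calculate hemolysis (%) as 100 × (sample − negative)/(positive − negative), using blank-corrected absorbances from the same time.
4. Report both times, but compare versions at 24 hours. Follow up any late lysis, since closed tubes probably exaggerate harm in vivo.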